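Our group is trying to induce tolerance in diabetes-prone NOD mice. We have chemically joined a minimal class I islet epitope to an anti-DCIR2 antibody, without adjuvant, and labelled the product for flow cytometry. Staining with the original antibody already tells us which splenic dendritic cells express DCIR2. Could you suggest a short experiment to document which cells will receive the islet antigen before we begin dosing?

Your expression map may understate where the finished product goes. A chemically joined minimal epitope can tether an antibody to receptor-negative dendritic cells, even during staining on ice, and blocking the receptor leaves that signal behind. Support for this is thin and concerns an ovalbumin epitope, so treat it as an open question for yours.

Stain DCIR2-positive and DCIR2-negative subsets with the original antibody, your product and an isotype carrying as much islet peptide. Pick a nonsaturating concentration from a 0.3–120 nM series. Then repeat after 15 minutes with 15 µM free unlabelled islet peptide, 100 µg/ml unlabelled anti-DCIR2, or the two together. The free peptide tube matters most. Express each drop in median fluorescence as (unblocked − blocked)/(unblocked − background).

Should free peptide strip most of the isotype signal and some of the targeted signal, move to a genetic fusion with the whole islet antigen, or a longer peptide. DCIR2 blockade should then eliminate staining. An oligonucleotide added in future could bind independently and would need separate competition. Keep the loaded isotype when measuring uptake and T-cell responses in animals.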